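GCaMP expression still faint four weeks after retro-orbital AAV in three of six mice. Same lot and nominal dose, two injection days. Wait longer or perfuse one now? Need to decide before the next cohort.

Perfuse one faint mouse now, ideally alongside a bright one. Expression can still rise after four weeks, but a clear split with the same lot most likely means partly missed injections, and those mice are unlikely to catch up.

First check whether the faint three share an injection day, which would point to technique, dilution or aliquot handling. Also check genotype if the construct needs Cre, and strain if you used PHP.eB, which enters the brain poorly in BALB/cJ and some mixed backgrounds.

Compare native fluorescence and anti-GFP staining at identical settings. Sparse cells suggest poor delivery, many dim cells suggest weak expression that may improve, and good labeling points to your window or optics. Fixed GCaMP can look dim, so rely on the antibody for counts. Reimage the other two at six weeks.

For the next cohort, use a freshly thawed aliquot and one dilution, typically 1 to 5 × 10¹¹ vg per mouse for PHP.eB in about 100 µL. Inject slowly and note any reflux or swelling around the eye. If delivery stays uneven, switch to tail vein or local injection.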